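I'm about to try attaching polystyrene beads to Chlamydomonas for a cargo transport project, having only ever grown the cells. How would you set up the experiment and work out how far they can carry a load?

I'd start with electrostatic attachment of positively charged, amine-modified polystyrene beads, 1 to 3 µm across, since the cell surface is negative. Fluorescent beads make scoring easier, and green ones separate well from chlorophyll.

Grow a motile, walled strain such as CC-124 or CC-125 in TAP to about 1 to 3 million cells per mL. Spin gently, around 500 g for 3 minutes, resuspend in dilute HEPES near pH 7 with about 1 mM KCl and 0.3 mM calcium chloride, and allow an hour for recovery. Wash the beads well to remove surfactant and azide. Try 1, 5 and 10 beads per cell for 15 to 30 minutes with occasional inversion. Avoid vortexing and acidic solutions, which can remove flagella. Choose the ratio giving the most swimmers with one bead on the body, and expect these to be a minority.

Use a sealed chamber about 100 µm deep, blocked with BSA and rinsed. Image under dim red light, which avoids phototaxis and reduces sticking to glass. Record at 10× and 20 to 30 frames per second, then use TrackMate on at least 30 loaded cells, their unloaded neighbors and a bead-free control. Repeat with three cultures. Unloaded cells typically swim at around 100 µm/s.

For range, measure speed and the fraction still loaded and swimming every 15 minutes for two hours. Speed multiplied by mean carrying time estimates total path length, so 50 µm/s for 20 minutes gives 6 cm. Useful delivery distance will be shorter because cells turn. Measure it directly in a 1 to 2 cm channel with a blue-green LED at one end, counting loaded arrivals at set distances. Check first whether your cells swim toward or away from that light, and run beads alone to reveal flow.

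If attachment is poor, try beads coated with chitosan or concanavalin A. Magnetic polystyrene beads are better if you need to enrich loaded cells, although they're heavier.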